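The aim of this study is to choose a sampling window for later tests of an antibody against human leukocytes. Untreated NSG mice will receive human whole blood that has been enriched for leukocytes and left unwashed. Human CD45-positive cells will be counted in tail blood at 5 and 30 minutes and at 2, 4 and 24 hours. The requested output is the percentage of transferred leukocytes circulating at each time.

Expected course. We predict that counts will rise above the 5-minute value before declining. Sequestration begins before that bleed, so it samples a trough, and the initial fall will be invisible. Leukocytes may increase severalfold by 30 minutes, while accompanying red cells should exceed their baseline over 2–4 hours. Scaling to 5 minutes therefore cannot give the percentage of the dose present.

Primary outcome. Each inoculum will include about 20 µl of washed mouse red cells with verified fluorescence. We will calculate:

Recovery (%) = 100 × (leukocytes per tracer cell in blood) / (leukocytes per tracer cell in the inoculum).

Raw and baseline-normalized frequencies will accompany this outcome. Doses and body weights will be matched.

Data handling. Normalized values above 100% will be neither capped nor excluded when the tracer is stable. We will not fit a decay curve through the rise.

Uncertainty. We specify no peak height, since supporting data are sparse and the return of sequestered cells is inferred. A pilot sampled densely from 1 minute will establish the trough before we select the antibody window.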